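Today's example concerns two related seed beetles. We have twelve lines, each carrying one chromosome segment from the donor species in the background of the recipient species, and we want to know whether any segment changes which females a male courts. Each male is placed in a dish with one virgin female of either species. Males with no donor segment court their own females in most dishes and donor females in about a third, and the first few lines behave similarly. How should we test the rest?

Carry on with females of the two pure species. You would need an intermediate target, such as F1 hybrid females, if males rejected donor females so firmly that one segment could shift preference and still leave courtship at zero. But these beetles already court donor females a third of the time, so a shift has room to show. Split each line's males evenly between the species, and subtract the fraction courting recipient females from the fraction courting donor females. Look for positive differences within lines, which general sluggishness would not produce.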